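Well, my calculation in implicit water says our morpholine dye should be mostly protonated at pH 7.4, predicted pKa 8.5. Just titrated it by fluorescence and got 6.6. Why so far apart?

My best bet is that the calculation is too high. A gap of 1.9 units is only 2.6 kcal/mol, an ordinary error for an uncalibrated implicit solvent model, which misses specific hydrogen bonding. Your 6.6 is also chemically reasonable: morpholine itself is about 8.4, but N-methylmorpholine is about 7.4, and a nearby electron-withdrawing dye can lower it further.

The quickest check is to run N-methylmorpholine through the same protocol. If it comes out about two units high too, subtract that error from your dye's prediction. If it comes out right, search the dye's conformers in both charge states, since a folded cation with an internal hydrogen bond can look too stable. Check that you protonated the most basic site as well.

The next possibility is that fluorescence isn't reporting the ground state pKa of that nitrogen. The signal could follow another site on the chromophore, or proton transfer in the excited state. Repeat the titration by absorbance. A matching midpoint supports a ground state equilibrium, while a different one suggests excited state effects or a second site. Little change in absorbance is normal if the morpholine sits on a spacer and quenches by electron transfer, in which case fluorescence usually tracks its pKa well.

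Finally, conditions can shift the midpoint, particularly aggregation or substantial organic cosolvent. Repeat at a fivefold lower dye concentration with under 1% cosolvent and see whether it moves. If doubt remains and solubility allows, follow the protons next to the morpholine nitrogen by NMR across the pH range, which identifies the site directly.

Meanwhile, work with 6.6. That makes the dye about 14% protonated at pH 7.4, rather than the predicted 93%, and about 98% protonated at pH 5.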